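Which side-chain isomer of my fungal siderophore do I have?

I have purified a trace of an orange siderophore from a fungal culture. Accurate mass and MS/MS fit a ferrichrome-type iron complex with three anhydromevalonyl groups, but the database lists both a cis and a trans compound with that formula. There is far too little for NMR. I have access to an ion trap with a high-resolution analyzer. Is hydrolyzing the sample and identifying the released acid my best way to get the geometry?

Best answer: Before degrading anything, take the iron out and repeat the MS/MS. The two iron complexes give similar spectra, but the protonated free ligands break apart by different routes.

1. Heat the aqueous complex with excess 8-hydroxyquinoline for 30 minutes at 60 °C. Extract five times with chloroform, keep the water layer, and desalt it on C18. This is a milligram-scale recipe, so start with a portion.

2. Infuse in positive electrospray mode and check for a mass decrease of 52.91 Da. Select [M+H]⁺, avoiding metal adducts. The values here are for desferrirubin (trans) and desferrirhodin (cis), both at m/z 958.47.

3. Fragment in the trap at about 35% normalized collision energy, then check that the pattern holds at other energies.

4. Call it trans if the ion clearly expels an internal hydroxyornithine residue (130.074 Da) while keeping all three acyl groups. Expect m/z 828.399 at more than roughly half the base peak, in a rich spectrum that includes acylhydroxyornithine loss (716.35). Weaker peaks at 759.39 and 629.31, which involve serine loss, add support.

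5. Call it cis if the spectrum is sparse and mainly shows successive acyl losses of 112.052 Da, at 846.42, 734.37 and 622.32.

6. Examine any peak at 828. The cis form gives a small one at 828.410 by losing an acyl group plus water (130.063 Da). If you can, measure the precursor-to-fragment difference at a resolving power near 100,000. At unit resolution, rely on the peak's strength and its companions.

The hydroxyornithine loss may make your compound look ester-linked, but survival for an hour at pH 12 argues against that.

Report the geometry as assigned by MS/MS. The rule rests on very few compounds, has no known mechanism, and is untested for mixed cis/trans molecules or other siderophore families. If your pattern is intermediate, run authentic standards.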